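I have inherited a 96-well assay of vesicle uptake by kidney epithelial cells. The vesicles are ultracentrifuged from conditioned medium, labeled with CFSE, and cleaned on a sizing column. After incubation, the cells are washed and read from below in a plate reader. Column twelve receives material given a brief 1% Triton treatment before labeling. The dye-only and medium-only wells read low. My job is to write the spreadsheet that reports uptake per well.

Automatically subtracting column twelve could erase real uptake. Brief Triton exposure may leave fluorescence almost unchanged, because unlysed vesicles or protein aggregates can take up CFSE and elute together. My low wells exclude neither. I will subtract the dye-only reading and list the Triton result separately. I also need particle counts, fluorescence and electron micrographs of treated and untreated eluates, to see whether the labeled particles actually disappeared. The evidence comes mainly from imaging one vesicle source, so ours needs testing. Meanwhile, my output heading will be "cell-associated CFSE-labeled material."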